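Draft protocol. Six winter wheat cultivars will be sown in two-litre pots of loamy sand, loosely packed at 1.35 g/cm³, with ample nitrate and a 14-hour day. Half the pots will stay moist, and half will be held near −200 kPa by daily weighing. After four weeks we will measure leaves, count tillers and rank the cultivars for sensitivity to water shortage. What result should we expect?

Comments. The treatment reaches the plant through a material whose other properties depend on wetness. When one adjustment changes two conditions, their combined effect tends to be credited to the intended one.

Here, withholding water also strengthens the soil, and impeded roots restrain shoots, probably by signalling. Expect shorter leaves and fewer tillers, with water shortage receiving too much of the blame.

Even this loose soil can harden from about 0.3 to 1 MPa, and 0.75 MPa stunts amply watered wheat. The ranking may therefore mainly reflect sensitivity to impedance, although the evidence is indirect. Add these steps:

1. Calibrate matric potential and penetrometer resistance (2 mm, 30° cone) against water content, so that pot weights track both.
2. Compare root diameters at equal nitrate. Thickening of 10–20% in dry pots points to impedance.
3. Grow the same cultivars in well-watered sand columns, loaded to about 0.75 MPa or left near 0.2 MPa.
4. Compare stressed-to-control leaf length ratios between systems. Matching responses and rankings would support impedance as the cause.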